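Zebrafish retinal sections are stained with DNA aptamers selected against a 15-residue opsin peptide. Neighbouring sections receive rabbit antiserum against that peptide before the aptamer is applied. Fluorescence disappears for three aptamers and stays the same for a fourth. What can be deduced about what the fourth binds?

Blocking removes signal only where antibodies obstruct the aptamer, so remaining signal = uncovered target + other molecules. Fifteen residues can hold two epitopes of seven or eight, and antiserum may cover just one. Neither term can therefore be assumed zero.

To separate them, capture the antibodies on protein A beads, load half with peptide, wash, add aptamer and wash again. Measure bound aptamer by qPCR. A with-peptide/without-peptide ratio well above a blocked aptamer's supports a second epitope. Then check that excess soluble opsin target reduces retinal staining while sparing an unrelated aptamer's signal.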